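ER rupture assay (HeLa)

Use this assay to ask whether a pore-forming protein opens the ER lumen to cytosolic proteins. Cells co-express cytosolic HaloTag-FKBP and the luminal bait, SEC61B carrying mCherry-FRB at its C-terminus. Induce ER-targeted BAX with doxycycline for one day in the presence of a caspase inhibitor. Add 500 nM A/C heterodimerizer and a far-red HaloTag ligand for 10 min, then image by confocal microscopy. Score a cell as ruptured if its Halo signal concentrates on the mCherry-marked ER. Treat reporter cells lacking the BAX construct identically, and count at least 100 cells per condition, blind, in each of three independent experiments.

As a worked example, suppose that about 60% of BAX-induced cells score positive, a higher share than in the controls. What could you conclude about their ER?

Let's follow the bait from its synthesis. SEC61B is tail-anchored, so its C-terminus normally enters the lumen. Could the bulky mCherry-FRB tag leave some copies facing the cytosol? Those would capture Halo-FKBP without rupture, but they would also do so in cells lacking BAX. If wrongly oriented bait dominated, we would see widespread recruitment in both groups. To explain the excess, BAX would have to substantially change bait orientation while leaving the membrane sealed, which is much less likely than a pore-former opening it.

Now we follow Halo-FKBP. At roughly 45 kDa, it cannot cross intact ER membrane. As BAX accumulates over the day, any sufficiently large opening lets it in, while the caspase inhibitor limits secondary apoptotic damage. We then add heterodimerizer and dye, which enter within minutes, trapping and labelling it. We image without detergent, so handling offers no new route inside.

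We can conclude that ER-targeted BAX opened the lumen to cytosolic proteins of about the reporter's size in a share of the cells. We should report the 60% alongside the control value, since the excess is what we can attribute to BAX. The score does not tell us how large the openings became or how long they lasted.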